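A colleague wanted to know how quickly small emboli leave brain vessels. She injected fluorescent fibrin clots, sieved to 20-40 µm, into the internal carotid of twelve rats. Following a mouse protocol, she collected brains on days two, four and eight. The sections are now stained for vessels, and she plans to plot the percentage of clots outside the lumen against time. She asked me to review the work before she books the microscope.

Fibrin clots this small can become undetectable in rat vessels and parenchyma within 24 hours, although they persist for days in mice. Her sections may therefore contain nothing to score, and empty sections cannot distinguish clearance from failed injection. Evidence for this speed is limited, so she should pilot her preparation, collecting immediately and at 1, 3, 6 and 24 hours. A low, known dose of differently colored polystyrene beads, injected with the clots, will verify delivery. For an extravasation curve spanning days, she should use beads and report it as bead behavior.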